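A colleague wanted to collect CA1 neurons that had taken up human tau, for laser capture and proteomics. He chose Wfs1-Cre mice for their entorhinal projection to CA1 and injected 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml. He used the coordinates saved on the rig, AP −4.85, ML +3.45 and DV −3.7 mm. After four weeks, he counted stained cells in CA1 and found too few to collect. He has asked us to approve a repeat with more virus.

Keep the dose and move the injection up to DV −3.3 mm. At these AP and ML coordinates, that depth gives CA1-selective spread, whereas −3.7 sends tau toward the dentate gyrus and labels CA1 more weakly. He relied on Wfs1-Cre to choose the destination, but it cannot do so alone. More virus would leave the placement uncorrected, and his existing slides may already show tau in the dentate.

Before repeating the collection, he should test a Cre-dependent reporter at each depth, with Wfs1 and reelin co-staining. He wants a site whose axons end in CA1 stratum lacunosum and largely avoid the dentate molecular layer. Support for the depth effect is slim, so this local check matters, and it needs repeating if he changes age, volume or serotype.

For every tau brain, someone unaware of the hippocampal staining should locate the injection's center and lower edge and assign it as dorsal or ventral. This must happen before samples are combined, since a mixed lysate cannot be sorted afterward.

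He should reserve a sagittal series spanning roughly 0.9 to 3.2 mm lateral and score both subfields. A soma is positive when its human tau signal reaches twice that of negative neurons in the same image. Dividing counts by subfield area gives densities, and CA1 density minus dentate density should exceed zero in each dorsal animal. His first batch may fall below zero, although that prediction is less secure.

Finally, he needs to show that the cells received their tau. CA1 neurons express Wfs1, so stray virus could make them produce it. Brains taken at one week should show tau mainly in entorhinal neurons, and in situ hybridization at four weeks should find transgene RNA in few of the tau-positive CA1 cells. With those checks passed, he can collect from the dorsal group.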